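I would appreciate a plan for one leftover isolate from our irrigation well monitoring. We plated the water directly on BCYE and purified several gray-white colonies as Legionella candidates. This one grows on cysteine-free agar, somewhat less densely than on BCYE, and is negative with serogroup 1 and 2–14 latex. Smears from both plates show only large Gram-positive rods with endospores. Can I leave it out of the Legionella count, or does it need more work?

You can leave it out. Growth without cysteine and negative latex become misleading when an isolate otherwise looks like Legionella. Some environmental L. pneumophila form typical colonies, keep growing weakly on cysteine-free agar, and react with neither latex reagent. An isolate like that should stay presumptive until mip qPCR or MALDI-MS settles it.

Your smears remove that possibility. Legionella cells are slender, Gram-negative rods and do not make endospores. You have a purified Gram-positive spore former on both plates, so its growth without cysteine and its lack of agglutination need no special explanation. Species testing would not change the Legionella count.

Record the stain, growth and latex results, mark the isolate as non-Legionella, and exclude it under your normal procedure. There is no need for another passage on cysteine-free agar. Then finish confirming the other candidates individually, because this decision applies only to the colony you described. Calculate the result for the irrigation well from whichever of those colonies confirm.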